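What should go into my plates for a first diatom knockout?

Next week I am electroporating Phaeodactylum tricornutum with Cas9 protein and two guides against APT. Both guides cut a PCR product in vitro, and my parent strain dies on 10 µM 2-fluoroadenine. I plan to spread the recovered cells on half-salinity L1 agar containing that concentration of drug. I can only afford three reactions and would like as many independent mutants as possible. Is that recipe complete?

Colonies arise when cells lose both APT alleles, stop activating the drug and survive plating. Substantially more of them come through if the agar also contains 5 µg/ml adenine, so add that alongside your 10 µM 2-fluoroadenine. Selection remains effective.

Leaving it out looks logical, since adenine harms wild-type cells and knockouts lack the enzyme that salvages it, but doing so costs you mutants. The mechanism is unknown and direct evidence is limited, so divide one reaction between supplemented and unsupplemented drug plates and compare confirmed knockouts. Guide-free controls should stay clear on both.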